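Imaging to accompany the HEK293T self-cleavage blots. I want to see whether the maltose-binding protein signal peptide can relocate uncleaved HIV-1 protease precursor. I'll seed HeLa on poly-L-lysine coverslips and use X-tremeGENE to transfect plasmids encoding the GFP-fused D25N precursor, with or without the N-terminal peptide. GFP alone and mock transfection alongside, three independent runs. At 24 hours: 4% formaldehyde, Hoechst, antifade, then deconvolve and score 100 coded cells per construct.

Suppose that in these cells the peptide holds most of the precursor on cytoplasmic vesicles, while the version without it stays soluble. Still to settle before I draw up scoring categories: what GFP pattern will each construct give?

Picture the precursor coming off a HeLa ribosome a few hours after transfection. Its GFP folds and becomes fluorescent over tens of minutes. With the peptide, it ends up held on vesicles, as you suppose, and without it, it wanders through the cytosol. Might it be processed differently here than in HEK293T, shedding GFP that then reports the wrong location? Whenever it meets a partner, the dimer lacks its catalytic aspartates because of D25N, so it cannot cleave itself in either line. A host protease would have to release much of the GFP to obscure the vesicles, and nothing here suggests that. A little clipping would only add faint haze.

At 24 hours, it experiences a brief rinse and then formaldehyde, which crosslinks it to its neighbours over several minutes. With no detergent or alcohol step, there is little opportunity for it to be stripped from membranes or washed out of the cytosol. Its GFP remains fluorescent through Hoechst staining and mounting, so you image the uncleaved molecule essentially where it lived.

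Expect the peptide-bearing construct to give bright cytoplasmic puncta, possibly rings on larger vesicles, over a weak background with a largely dark nucleus. The construct without the peptide should give diffuse cytoplasmic fluorescence, with nuclear signal depending on the fusion's size. GFP alone should fill both cytoplasm and nucleus, and mock cells should show only autofluorescence. Predominantly vesicular, mixed and predominantly diffuse will work as scoring categories, with nuclear signal noted separately.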